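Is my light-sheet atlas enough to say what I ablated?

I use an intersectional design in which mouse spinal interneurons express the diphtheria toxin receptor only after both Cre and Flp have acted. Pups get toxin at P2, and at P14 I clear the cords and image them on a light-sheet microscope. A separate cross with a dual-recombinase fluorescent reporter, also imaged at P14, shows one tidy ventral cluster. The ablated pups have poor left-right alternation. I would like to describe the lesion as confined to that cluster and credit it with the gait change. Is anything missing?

You need an atlas from P2. Both recombinases change the DNA for good, but the fluorescence that reports the change can fall below detection as the animal grows. Very little receptor is needed to kill a cell, so a population that was dim at injection and dark at P14 could be part of your lesion. Requiring two recombinases narrows the target without closing that gap.

1. Image undosed reporter animals at P2, covering every region you will count and the brainstem. Check some conventional sections too, since clearing can weaken fluorescence. List every labeled population as a possible target, however faint. This step matters most.

2. Collect dosed animals and controls each day through P14, and stain for dying cells and gathering microglia. Unintended death can peak five or six days after a dose and subside quickly, leaving both an early check and the final one unremarkable.

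3. Count survivors in all laminae, using cell-type markers and strips of fixed width at matched segments. Report 100 × ablated count / control count, with toxin-injected Cre-negative littermates as controls. Judge specificity from populations that were unlabeled at P2. Count the ventral cluster as well, because labeled cells do not always die.

4. Remove the ventral population by a route independent of these drivers, such as targeted delivery of a receptor construct, and test gait.

5. Remove any unintended population by itself, and test gait again.

Credit the ventral cluster if step 4 reproduces the defect and step 5 does not.

The evidence for that late timing is thin and comes from a single driver in the newborn brain, so let your own daily series establish the schedule in the cord. Bear in mind also that a faintly labeled population could die partly from losing its connections, which the atlas alone cannot exclude.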